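Have you ever wondered how a bacterial wall could survive an enzyme that digests it? When lysozyme is added only to whole cells, large complexes purified from them can come out buried in wall-binding proteins, probably held together by scraps of wall that the enzyme never reached. Treating the material after lysis works better.

I mention it because any reagent applied from outside may do least where its target is most thoroughly enclosed. That brings me to your proposal.

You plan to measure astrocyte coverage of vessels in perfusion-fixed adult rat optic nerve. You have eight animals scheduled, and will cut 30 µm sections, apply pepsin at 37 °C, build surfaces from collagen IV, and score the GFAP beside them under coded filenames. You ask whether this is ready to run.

Think of your antibody as the lysozyme, and the vessel's collagen as the wall, tucked beneath astrocyte processes. If the thickest wrapping prevents staining, your surfaces will favour bare vessels and you will report too little coverage.

In adult rat brain, the segments with most GFAP often do show little or no collagen IV, even in healthy animals. We don't know that access is the reason, or that optic nerve behaves alike. But pepsin doesn't abolish the gaps in brain, so I wouldn't rely on opening the tissue as the biochemists open their cells.

Please run a pilot with an independent vessel label first. Try a cold dextran–acrylamide cast, as mouse brain can be incompletely labelled by tomato lectin and can lose GFAP staining with fluorescent gelatin. Check that the cast is continuous and that GFAP matches conventionally fixed nerves. Then compare collagen gaps in GFAP-rich and GFAP-poor segments of similar depth and calibre. Unless collagen proves continuous, build your surfaces from the cast.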